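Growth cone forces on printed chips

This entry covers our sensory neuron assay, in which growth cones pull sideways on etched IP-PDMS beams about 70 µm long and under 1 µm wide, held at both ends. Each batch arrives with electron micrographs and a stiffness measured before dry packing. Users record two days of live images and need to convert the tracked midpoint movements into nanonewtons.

1. Remeasure lateral midspan stiffness by AFM in liquid. Immersion can lower it roughly sixfold, whereas warmth and two days' culture add little.
2. Calculate k = k_c/[(S − 1)cos²θ] to separate beam from probe. Here k_c is cantilever stiffness, θ its tilt, and S the rigid-to-beam slope ratio.
3. Multiply k by live deflection after checking linearity, which is otherwise assumed.
4. Never replace or rescale k using models without prestress, because they can run three to eight times too soft.
5. While awaiting calibration, use one-sixth of the supplied stiffness, marked provisional because designs differ.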